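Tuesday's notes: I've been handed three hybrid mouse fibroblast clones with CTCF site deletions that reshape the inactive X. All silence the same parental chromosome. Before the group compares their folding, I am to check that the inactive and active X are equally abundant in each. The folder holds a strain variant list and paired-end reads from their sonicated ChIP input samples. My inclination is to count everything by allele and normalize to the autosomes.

Read counts track copy number only if both homologs are recovered equally well per copy. Hi-C can break that condition: cis contacts overcount the inactive X, especially in some refolded clones, so there I would use only trans pairs. But these files are ChIP input, with no proximity ligation and hence no contact counts to inflate. I'll use all deduplicated, well-mapped, allele-assigned fragments as planned. I'll divide the inactive/active X ratio by the matching strain ratio pooled over autosomes, omitting outliers, and judge it against the autosomal scatter.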